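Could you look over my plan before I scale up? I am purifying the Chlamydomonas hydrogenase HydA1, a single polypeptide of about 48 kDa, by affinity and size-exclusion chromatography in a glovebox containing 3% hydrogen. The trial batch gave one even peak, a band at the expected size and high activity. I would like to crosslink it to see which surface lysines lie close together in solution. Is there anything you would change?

Scale up as planned. Hydrogen in a glovebox is a concern when you need a loosely bound partner to survive purification, as with FdhF, which can leave E. coli formate hydrogenlyase while hydrogenase activity remains high. Your enzyme is one chain, so it has no such subunit to lose, and air would simply destroy its active site. Keep purification and crosslinking anaerobic, use an amine-free buffer, and include an untreated control. Digest the monomer band so that the links you identify come from within one molecule, then map them onto the structure.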